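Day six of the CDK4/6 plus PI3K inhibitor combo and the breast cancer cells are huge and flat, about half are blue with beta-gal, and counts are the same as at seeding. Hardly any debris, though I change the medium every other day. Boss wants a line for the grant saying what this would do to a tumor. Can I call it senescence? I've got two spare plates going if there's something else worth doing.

I'd call it a senescence-like arrest for now. The morphology and beta-gal fit, but CDK4/6 inhibition can produce large, blue cells that divide again once the drug is gone. Flat counts can also hide division balanced by death, and your medium changes would remove the evidence.

For the grant, I'd write: "Combined CDK4/6 and PI3K inhibition prevents net expansion of breast cancer cells and induces features of senescence, suggesting that it will restrain tumor growth; we will test whether this response is durable and whether it causes regression in vivo." Avoid predicting stasis alone, since cells that merely arrest on plastic in rich medium may die or be cleared by immune cells in a tumor.

Use the first spare plate for a washout, which is the test that matters most. Rinse three times, count, and replate equal numbers with and without drug, alongside previously untreated cells at the same low density. Give a 24-hour EdU pulse around days three and seven, and stain colonies with crystal violet at 10 to 14 days. Cells that stay large and EdU-negative without drug justify calling it senescence. Broad regrowth means reversible arrest, while a few colonies suggest a minority escapes. Pellet any leftover cells to check for loss of lamin B1 and phospho-Rb. Don't rely on p16, which many breast lines have lost.

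Use the second plate to look for hidden death. At the next two medium changes, save the spent medium and count the floaters with trypan blue. Then pool floating and attached cells for annexin V and a viability dye, with untreated cells for comparison, setting gates separately because these big cells autofluoresce. This won't catch death in the first few days, so include a live caspase dye from day zero next time.

If your boss wants a firmer tumor prediction, treating established spheroids or Matrigel cultures and following size and death is the next step, with a xenograft needed to claim regression.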